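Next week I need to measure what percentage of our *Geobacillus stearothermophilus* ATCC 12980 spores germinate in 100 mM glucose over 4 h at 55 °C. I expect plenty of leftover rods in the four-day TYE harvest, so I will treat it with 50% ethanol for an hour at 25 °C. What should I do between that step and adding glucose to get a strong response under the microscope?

Most people would reach for a heat shock, but after ethanol it essentially shuts down this strain's germination in glucose. Your hour in ethanol both kills the rods and activates the spores. Heating at 100 °C for 30 min gives comparable activation when it is applied to water-washed spores instead. Stacking the two would make a responsive strain look indifferent to the sugar. Once the hour is up, wash the pellet four times in water, skip the heat shock, and start your 4 h glucose incubation.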